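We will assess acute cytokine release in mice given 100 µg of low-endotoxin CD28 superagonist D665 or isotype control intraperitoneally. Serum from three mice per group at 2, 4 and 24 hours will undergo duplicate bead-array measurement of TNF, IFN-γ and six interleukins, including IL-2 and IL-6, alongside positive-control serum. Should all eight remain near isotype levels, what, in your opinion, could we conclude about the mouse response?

A negative result depends on sampling when cytokines would be present, so it is worth asking whether a storm could fall outside these three time points. After strong antibody-driven T-cell activation in mice, TNF typically peaks at roughly 1–2 hours, while IL-2, IL-6 and IFN-γ rise over roughly 2–8 hours. Intraperitoneal antibody also takes time to be absorbed, which makes a response that is finished before 2 hours especially unlikely. Even if the exact TNF peak were missed, IL-6 and the other cytokines would still be well above baseline at 2 or 4 hours.

A hidden later storm would have to leave all eight analytes flat at 4 hours, then rise and resolve completely by 24 hours, despite an antibody that persists for days. That is implausible for a major systemic response. Events several days later, during T-cell expansion, are outside the acute question being asked. The schedule is therefore suitable.

The other features support interpreting a negative result. A 100 µg dose of D665 is in the biologically active range, the isotype group accounts for injection and nonspecific antibody effects, and the positive-control serum checks that the array detects the cytokines. Three mice per group cannot resolve modest differences, but a storm usually raises several cytokines by tens to thousands of times, which would be obvious at this sample size.

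The finding would also fit the biology of D665, which preferentially expands regulatory T cells in mice. It would apply to mice only, since human effector memory T cells respond very differently to CD28 superagonists.

With the positive control reading as expected, you could conclude that 100 µg of intraperitoneal D665 causes no substantial acute systemic cytokine release, and thus no cytokine storm, in these mice over the first 24 hours.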